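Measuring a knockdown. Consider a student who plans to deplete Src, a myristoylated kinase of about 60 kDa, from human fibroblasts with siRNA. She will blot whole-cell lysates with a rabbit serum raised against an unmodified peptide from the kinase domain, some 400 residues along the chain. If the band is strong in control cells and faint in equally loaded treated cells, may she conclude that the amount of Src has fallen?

The immunizing peptide lies hundreds of residues from the myristoylated glycine. Acylation becomes a concern when a serum is raised against an unmodified N-terminal peptide, because lipid at or near that site can hide intact protein from the antibodies. On a denatured blot, an epitope in the kinase domain is as remote from the lipid as a C-terminal tag would be, so acylated and unacylated Src are counted alike. The student should normalize the band to her loading control and report the decrease as Src knockdown.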